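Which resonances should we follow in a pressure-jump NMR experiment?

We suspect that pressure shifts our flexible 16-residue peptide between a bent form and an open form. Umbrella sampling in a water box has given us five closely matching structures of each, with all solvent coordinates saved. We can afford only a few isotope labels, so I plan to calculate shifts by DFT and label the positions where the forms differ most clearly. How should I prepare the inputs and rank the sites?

Best answer: Leave the saved waters out of the shielding calculation and use a continuum such as COSMO with ε = 78.4. Your spectrometer averages over countless water arrangements, whereas each structure holds just one. With five structures per form, those accidental arrangements can add enough scatter to conceal most useful sites. A continuum underestimates amide proton shifts, but any error common to both forms subtracts out.

Relax each peptide with PM7 inside its frozen first water shell, then remove the shell. Try UCBShift-X, SPARTA+ and PPM first, since these cheap predictors tend to separate conformers at least as well as DFT. Next, compute GIAO shieldings and reference them.

Score every nucleus, because atom type is a poor guide. Use S = |mean_A − mean_B| / √[(s_A² + s_B²)/2], where s is the standard deviation within a form. Put your labels where several methods give S above 3.29, taking care with amides that swap water for an internal hydrogen bond partner.

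Experience with this solvent choice varies between labs, so compare the scatter with and without waters for a few residues before ordering labels.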